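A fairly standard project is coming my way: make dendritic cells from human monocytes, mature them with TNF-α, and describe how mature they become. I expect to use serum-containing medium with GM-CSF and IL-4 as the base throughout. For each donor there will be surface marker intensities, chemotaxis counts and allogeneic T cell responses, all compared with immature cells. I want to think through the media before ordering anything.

One base medium will not do. IL-4 belongs in the five-day differentiation and in my immature controls, but it holds back cells maturing in TNF-α. At 25 ng/mL, I would lose half or more of their surface CCR7, up to almost half of their specific migration to CCL19, and roughly a third of their ability to activate CD4 cells. CD86 and HLA-DR would slip too, depending on the donor. I would end up describing a blunted response as the full one.

CD83 alone might not warn me, since it falls far less than CCR7. Both go in my panel, and every chemotaxis condition gets its own chemokine-free background subtracted.

Just leaving IL-4 out of the last feed would leave the old supply in the wells, and even 1 ng/mL has an effect. So the cells destined for maturation will be collected and washed thoroughly in RPMI. For their 48-hour culture I will prepare a separate, IL-4-free bottle of RPMI with 10% fetal calf serum, GM-CSF (1000 U/mL) and TNF-α (20 ng/mL).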